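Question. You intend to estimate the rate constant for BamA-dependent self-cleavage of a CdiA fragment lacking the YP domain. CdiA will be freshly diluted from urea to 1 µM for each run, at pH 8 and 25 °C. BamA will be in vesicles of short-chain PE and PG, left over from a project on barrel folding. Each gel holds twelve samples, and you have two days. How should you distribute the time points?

Model answer. Aggregation during storage in buffer need not concern us, because the protein is diluted afresh each time.

A sampling schedule presupposes that the reaction runs, and the only grounds offered are that the materials were used for another reaction involving the same protein. That is weak evidence when the protein contributes differently to the two. A partner that uses it only for attachment must cope with the surroundings alone.

This is probably CdiA's position, since it appears to dock on BamA and then insert itself. Which lipids allow that cannot be deduced from folding work, and short-chain PE and PG happen to give no detectable cleavage. Expect a flat line however the samples are spaced. You could spend both days extending the incubation, and end by reporting that BamA barely promotes cleavage.

Choose the lipid for CdiA's use of the receptor, regardless of what suits folding. Short chains are not enough, because the headgroup matters too, and E. coli polar extract also fails. Saturated C10 to C14 phosphatidylcholines work, with DMPC giving the most cleavage. Reconstitute in DMPC, use about 2.5 µM BamA, and keep the temperature steady. Sample at 0, 15, 30, 60, 120 and 240 minutes, filling the other six lanes with an empty-liposome series. The BamA curve should pass 70% by the last point, while the background to allow for in the fit reaches only about a tenth.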